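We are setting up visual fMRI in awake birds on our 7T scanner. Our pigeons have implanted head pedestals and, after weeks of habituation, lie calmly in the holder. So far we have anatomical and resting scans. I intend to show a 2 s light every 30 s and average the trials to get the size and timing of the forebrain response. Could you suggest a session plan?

Give the birds a reason to watch. Habituated pigeons close their eyes and doze in darkness, which should weaken your average, and rejecting sleepy trials may leave too few.

With ethical approval, withhold water overnight, restoring it after scanning. Leave the lower jaw free and place a receptacle at the beak tip. During every light, pump in about 0.2 ml of water and remove it after 1 s. Require no response. Under rigid fixation, drinking adds negligible head motion.

Log drinking with a piezoelectric jaw sensor, subtracting a nearby reference sensor. If it stops, check for sleep or satiety. The benefit rests on practical observation, so see whether your responses fade when drinking does.

Collect five runs of 30 trials using single-shot fast spin-echo (TR 2 s, effective TE about 42 ms). Saturate the eyes and mask them before motion correction. Locate the entopallium, the primary visual target, with run one, then average its signal from the others.

Report the response as light plus water. Isolating vision requires light-only and water-only probes with eye monitoring.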